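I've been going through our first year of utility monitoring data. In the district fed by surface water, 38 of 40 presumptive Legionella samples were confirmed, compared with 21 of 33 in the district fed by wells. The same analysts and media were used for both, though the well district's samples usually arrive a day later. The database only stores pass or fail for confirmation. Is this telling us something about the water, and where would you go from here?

It may well be, and my best bet is that the well district has more organisms that resemble Legionella on the plate. The gap, 95% against 64%, is unlikely to be chance unless it comes from a few repeatedly sampled taps. However, water source and transit time change together, so these data can't separate them, and a lower confirmation rate doesn't mean safer water.

The extra day is the next candidate, since it can let background flora increase and make clean picks harder. The key is what "fail" means, because a lookalike, a lost subculture and an atypical Legionella get the same database entry.

I'd proceed in this order:

1. Pull any bench sheets for the 12 well district failures. Assuming you confirm by cysteine dependence, growth with and without cysteine usually means a lookalike or mixed pick. No growth on either means the isolate was lost and could have been Legionella. Look too for typical colonies with slow, sparse growth without cysteine. Some groundwater L. pneumophila do this even on subculture and also fail serogroup 1 and 2-14 latex, so both tests can wrongly reject them. How widespread they are is unknown, so keep such isolates presumptive until identified.
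2. Sort results by site, month, transit time, temperature and disinfectant residual. Clustering at a few taps suggests local flora, while failures confined to late deliveries suggest transport.
3. Keep the next ten or so failed isolates and their primary plates. Restreak for purity and identify them by MALDI-TOF or PCR (Legionella genus, plus mip for L. pneumophila), using 16S sequencing for any left unresolved. Start here if the bench sheets don't help.
4. Split about 20 samples from previously presumptive sites across both districts, driving them in yourself. Process half of each immediately and half after 24 hours at courier temperatures. More failures in the held halves implicates delay, while a district gap in the fresh halves points to the water.

If they are lookalikes, confirmation is doing its job and your results stand. If cultures are mixed or dying, subculture earlier, purify before confirming and resample the affected sites. If any are atypical L. pneumophila, report them as confirmed, noting the cysteine result, and revisit earlier failures at those sites. If delay matters, shorten the journey and use insulated boxes.

Meanwhile, add a failure reason and the number of colonies tested to the database, so next year's figures explain themselves.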